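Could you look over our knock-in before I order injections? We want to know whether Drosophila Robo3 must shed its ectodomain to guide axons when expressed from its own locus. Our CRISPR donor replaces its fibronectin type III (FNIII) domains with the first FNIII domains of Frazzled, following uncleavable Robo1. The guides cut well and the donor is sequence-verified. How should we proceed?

Hold the injections. In cultured cells, that swap leaves Robo3 cleavage unchanged and eliminates detectable binding to RPTP69d, which raises Robo3 surface levels. Your flies could misroute axons for lack of surface receptor, and you would blame shedding. The evidence covers one chimera in culture, and supplies no validated replacement, so develop your allele in cells first.

1. Tag each end of Robo3 differently, and blot lysates and medium. Locate the cut by comparing deglycosylated fragments with truncation standards.
2. Make several small deletions or length-preserving substitutions there, sparing the native FNIII domains wherever possible.
3. At matched expression, calculate fragment / (fragment + full-length) from the cytoplasmic tag. Require a clear drop from wild type, plus less ectodomain in the medium.
4. Confirm co-immunoprecipitation with Slit and RPTP69d. Your present chimera makes a useful negative control for RPTP69d.
5. Divide surface-biotinylated receptor by input, with and without coexpressed RPTP69d. The increase should match wild type.

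Knock in only a variant that passes everything, then recheck its cleavage in neural tissue.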